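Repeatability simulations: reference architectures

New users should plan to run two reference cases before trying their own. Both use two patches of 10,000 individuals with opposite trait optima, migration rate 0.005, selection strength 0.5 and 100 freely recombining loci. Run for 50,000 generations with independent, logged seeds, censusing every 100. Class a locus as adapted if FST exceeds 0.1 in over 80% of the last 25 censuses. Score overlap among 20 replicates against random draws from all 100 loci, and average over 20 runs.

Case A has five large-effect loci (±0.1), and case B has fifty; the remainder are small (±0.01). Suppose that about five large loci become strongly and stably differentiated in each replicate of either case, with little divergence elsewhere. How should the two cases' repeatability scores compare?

I picture myself as a large-effect allele in the patch that favours me. Each generation, migration brings in rivals at only 0.5%, and selection removes them. Recombination changes my neighbours, but among 10,000 individuals drift barely moves me. Since I am stably differentiated, I am still in that state throughout the last 25 censuses.

Could the FST cut-off misrepresent me? It would if I hovered near 0.1, or if many small loci crept over it. But I sit well above it and they show little divergence, so any reasonable threshold picks nearly the same loci.

What differs is whether I am needed again in the next replicate. In A, all five of us are recruited every time. In B, I am one of fifty interchangeable candidates, with about a one-in-ten chance. Random draws of five from 100 share 0.25 loci on average, whereas two A replicates share about five and two B replicates about 0.5.

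So I expect A to score far higher, near the maximum, and B only slightly above chance. In null standard deviations (about 0.48), that is roughly 10 versus 0.5. B's small excess is real, because only half the loci are likely contributors.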